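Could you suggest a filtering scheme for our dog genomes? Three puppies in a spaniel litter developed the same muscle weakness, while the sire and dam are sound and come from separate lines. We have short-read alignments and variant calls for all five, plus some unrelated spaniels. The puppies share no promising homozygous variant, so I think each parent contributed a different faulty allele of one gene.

Start with the puppies alone, collecting every gene where all three share two or more rare heterozygous coding or splice-region variants. Use the sire and dam afterward to phase and rank those pairs. Requiring a call in each parent would erase the right gene whenever a carrier is miscalled as reference, a particular risk beside repeats. If neither parent has a call, keep the variant and open their alignments. Reads like the puppies' favor inheritance, sparse reads leave it undecided, and the same pattern across your unrelated spaniels suggests an artifact. Verify the survivors by Sanger sequencing.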